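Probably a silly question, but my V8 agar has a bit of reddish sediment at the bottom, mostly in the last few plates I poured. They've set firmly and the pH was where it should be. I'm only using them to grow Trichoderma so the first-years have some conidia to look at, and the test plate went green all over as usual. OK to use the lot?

Yes, use the lot. The reddish sediment is just tomato and other vegetable solids from the juice, probably with a little undissolved calcium carbonate if your recipe includes it. These settle in the flask while the agar is molten, so the last few plates get the largest share. That's normal for unclarified V8 agar, and with a firm set, the right pH and a green test plate, you've already made the checks that matter.

If you'd like the next batch to look more even, swirl the flask gently every few plates as you pour. Clarifying the juice by centrifugation is only worthwhile when you need to see through the agar.

For the class, allow about five to seven days at room temperature with some daylight, which encourages sporulation. Have the students sample where the colony is just turning from white to green, since the dark green areas give so many loose conidia that they hide everything else. Clear tape touched lightly to that zone and laid sticky side down on a drop of water with a trace of detergent should show conidia still attached to their branched conidiophores.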